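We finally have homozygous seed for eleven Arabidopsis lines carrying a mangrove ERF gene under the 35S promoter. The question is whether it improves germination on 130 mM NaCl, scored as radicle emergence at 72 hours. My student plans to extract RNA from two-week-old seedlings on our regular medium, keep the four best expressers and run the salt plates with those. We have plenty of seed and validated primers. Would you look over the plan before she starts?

Choose the four lines by their expression while germinating on 130 mM NaCl. Although 35S is called constitutive, stress can change its output or speed the decay of a transcript. Your student's screen could favor lines that lose the ERF message just when they need it, and you might discard a useful gene.

Have her sow all eleven lines and wild type on regular and salt plates, with at least three independent pools per condition, and harvest at 48 to 72 hours. Salt slows development, so consider also comparing stage-matched seedlings after 24 hours of salt or mock treatment.

Using references whose levels are unaffected by salt, she should calculate:

ΔCt = Ct(ERF) − mean Ct(references)

Retention = 2^−(ΔCt on salt − ΔCt on regular medium)

Retention near one means expression has held, while a two-cycle rise in ΔCt means about a quarter remains. Weigh any decline against the differences among pools. Then order the lines by ΔCt on salt, lowest first, and take the top four. Present retention next to each germination score.

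If just one line declines, its insertion site is probably responsible, and she can use another. If several independent lines do, the construct is implicated, and unimproved germination would leave your question open.

In that event, test an unrelated reporter with the same promoter and terminator. Should its RNA stay level, scan the ERF transcript for sites complementary to stress-induced Arabidopsis microRNAs, including ones with no known ERF targets. Alter candidate sites without changing the protein and raise new lines. Grow native, recoded and wild-type seed together on both media, checking that the recoded transcript lasts and whether germination and likely downstream genes track it.

Hold off on recoding until you see a decline. The supporting evidence is slim, microRNA cleavage remains a prediction, and new codons or insertion sites could change expression for other reasons. Transcript loss alone also would not explain germination worse than wild type.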